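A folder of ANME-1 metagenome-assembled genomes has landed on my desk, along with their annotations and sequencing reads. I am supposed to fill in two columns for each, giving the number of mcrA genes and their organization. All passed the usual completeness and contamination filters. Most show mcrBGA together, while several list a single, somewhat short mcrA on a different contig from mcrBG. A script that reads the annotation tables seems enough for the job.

Before counting, I must search the DNA itself from mcrG to the contig end in each of those odd genomes. I will use six-frame translation against full-length ANME-1 McrA, falling back on nucleotide alignment for the shortest tails. A table-reading script would miss an uncalled piece of the operon's mcrA, and could mistake a truncated second copy, around 1.4 kb, for the only one. Quality filters would not catch that.

Then I want each short gene's distance from its contig ends and its neighbors, especially XerC/XerD-type integrases. A reference alignment will show whether tail and short gene complete each other or repeat the same stretch in different contexts. I will back that up with junction reads, graphs where available, and matching depth and taxonomy.

My columns need to allow three answers. A tail fragment with an integrase-flanked copy means probably two genes, one in an operon cut by assembly. Complementary pieces running off their contigs could be one gene. An unsearchable tail stays undetermined. Support for the duplication is limited to metagenomic assemblies, so I will flag candidates for long reads or PCR.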